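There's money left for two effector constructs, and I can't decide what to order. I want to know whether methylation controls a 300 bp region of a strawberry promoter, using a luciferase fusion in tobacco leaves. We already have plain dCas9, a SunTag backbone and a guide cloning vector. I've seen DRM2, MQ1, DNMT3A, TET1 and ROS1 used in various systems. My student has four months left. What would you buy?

I would buy the human TET1 and tobacco DRM2 catalytic domains, both as scFv fusions for your SunTag. That architecture works in plants. Make inactive versions by site-directed mutagenesis, since a dead enzyme separates editing from obstruction by a bulky complex, which plain dCas9 cannot fully do. Check that your backbone supplies dCas9 with the GCN4 repeats before ordering.

The leaf may methylate your reporter itself, so a methyltransferase alone risks a false negative. TET1 covers that possibility, and DRM2 covers a region that stays unmethylated. ROS1 and DNMT3A have less of a track record as plant editors. If your strawberry methylation difference is mainly CG, buy MQ1 Q147L instead of DRM2, since MQ1 is CG specific and that variant reduces background activity.

While synthesis is under way, clone three or four guides, including a central one, to test separately, as editing can be local. Confirm that the reporter is comfortably above background, adding a minimal promoter if needed, and bisulfite sequence it from infiltrated leaves. High baseline methylation favours starting with TET1. Then compare active and dead enzymes, each with targeting and nontargeting guides, within the same leaves on six to eight plants. Start at OD600 0.1 for the reporter and 0.3 for the other strains, sampling on days three and five. Save discs from each patch for bisulfite sequencing, because unchanged luciferase means little unless methylation changed.

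If methylation has not shifted by the end of month two, have your student compare M.SssI-treated and mock-treated inserts, ligated into the reporter, in protoplasts.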